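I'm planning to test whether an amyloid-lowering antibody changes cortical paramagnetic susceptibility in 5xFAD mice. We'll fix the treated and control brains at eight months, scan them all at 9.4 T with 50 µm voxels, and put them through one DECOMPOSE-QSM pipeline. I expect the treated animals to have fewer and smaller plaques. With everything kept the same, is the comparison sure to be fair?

Matching is the right design, though it leaves any bias that varies with plaque size or load, and your antibody may change both. What it removes is a resolution mismatch. In this tissue, downsampling and reprocessing raises paramagnetic susceptibility and lowers diamagnetic magnitude, which can mimic extra iron.

To gauge your sensitivity, crop k-space in both arms to give 100 and 150 µm voxels, rerun the full pipeline, and compare identical cortical regions. Keep 50 µm for the main comparison, and report each arm's shift beside the treatment effect.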